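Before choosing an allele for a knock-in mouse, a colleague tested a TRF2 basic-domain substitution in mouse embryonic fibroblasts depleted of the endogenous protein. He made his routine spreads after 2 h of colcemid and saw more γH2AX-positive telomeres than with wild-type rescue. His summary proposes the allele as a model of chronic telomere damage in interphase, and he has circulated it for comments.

The proposal needs a direct interphase measurement. Short-arrest spreads reflect inherited damage only if mitotic deprotection still takes roughly four hours, and TRF2 substitutions can apparently hasten it. Human results do not always carry over to mouse, so he must classify this allele himself. He should count telomeric foci in untreated nuclei, verify that depletion raises them and wild-type rescue suppresses them, and calculate mutant minus rescue per replicate. A nuclear excess would support his model. Normal nuclei alongside his raised spreads would instead indicate accelerated mitotic deprotection.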